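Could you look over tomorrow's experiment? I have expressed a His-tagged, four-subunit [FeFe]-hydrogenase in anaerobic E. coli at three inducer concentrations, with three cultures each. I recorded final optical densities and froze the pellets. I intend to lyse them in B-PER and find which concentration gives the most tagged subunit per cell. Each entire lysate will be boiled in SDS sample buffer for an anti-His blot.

A hasty blot loaded by culture volume would confuse better growth with better expression, so normalization deserves most of your attention. Your lysis plan is fine.

Detergent extraction becomes a concern when a multisubunit hydrogenase has to work afterwards, because the protein can be recovered with very little activity. For that purpose I would sonicate under argon in nitrogen-saturated buffer containing DTT and, for a flavoprotein, FMN. You are boiling everything in SDS, however, and the antibody detects the tag whether or not the enzyme was active.

1. Resuspend the pellets in B-PER at equal cell densities, calculated from your optical densities and harvested volumes. Add lysozyme and DNase I.
2. Boil the unclarified lysates in reducing sample buffer, so that insoluble protein is counted too.
3. Load equal cell equivalents, an untagged control and a dilution series to establish the linear range.
4. Divide each band's signal by its lane's total protein stain, then compare the means and spread across inducer concentrations.

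Report the result as the relative abundance of the tagged subunit.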